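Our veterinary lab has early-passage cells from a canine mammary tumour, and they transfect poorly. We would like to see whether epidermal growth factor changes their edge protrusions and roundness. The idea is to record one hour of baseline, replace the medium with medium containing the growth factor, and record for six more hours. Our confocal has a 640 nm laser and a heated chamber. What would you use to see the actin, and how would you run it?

I would use SiR-XActin. You will probably be offered SiR-actin with verapamil, but that tight-binding dye stabilises the network that makes protrusions. In HeLa cultures the pair can trigger blebs within an hour, and the dye alone can produce blebs and actin clumps after six hours at 100 nM. Similar changes building up in your dish could pass for a growth factor response. SiR-XActin holds filaments loosely and disturbs them less.

Load the cells with 0.5–1 µM for roughly two hours at 37°C, skip verapamil, and start the baseline without rinsing. Your growth factor medium must contain the same concentration of probe, or the outlines will fade just as the response begins. Give a control dish the same exchange without growth factor.

Cell types differ, and the evidence so far is the developers', so try the full nine hours on your cells first. Keep the smallest dose that outlines most of them. Their roundness and blebbing in transmitted light should match a solvent-only dish, with no clumps or thickened fibres in fluorescence.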